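Antibody staining for LRRK2 is meant to show which immune cells contain that protein. A protocol that succeeds in human cells can leave normal mouse cells at background, probably because they contain less. Conditions sufficient for a strong responder can thus make a weaker one seem absent.

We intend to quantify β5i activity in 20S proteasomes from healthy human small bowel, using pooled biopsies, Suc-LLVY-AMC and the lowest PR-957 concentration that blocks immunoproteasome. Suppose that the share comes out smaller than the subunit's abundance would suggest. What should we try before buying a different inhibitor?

Notice that the test was tuned on something other than the sample, whose components may fall short of its threshold.

| Staining | Inhibition |
|---|---|
| Human cells | Immunoproteasome |
| Mouse cells | Less sensitive intermediates |
| "No LRRK2" | "Only β5 remains" |

The β5i share would therefore err low. Mouse workers can resort to overexpression, but adding more proteasome would not correct this fraction.

Recalibrate on β1–β2–β5i, which needs more PR-957 than other β5i subtypes, at least from engineered cells. Purify it from standard-proteasome cells strongly overexpressing β5i, and confirm by immunoblot that β5 is fully replaced. Titrate it alongside standard proteasome from 10 nM to 10 µM, then reassay the biopsies at a dose that blocks it completely while sparing standard.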